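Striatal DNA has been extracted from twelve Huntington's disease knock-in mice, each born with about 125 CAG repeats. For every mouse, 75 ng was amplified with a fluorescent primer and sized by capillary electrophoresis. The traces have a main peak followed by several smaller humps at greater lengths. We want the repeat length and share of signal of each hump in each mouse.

Consider where a hump comes from. Of N repeat copies added, a share f lies at that length, and a fraction e amplifies early. The founding count is roughly Poisson with mean Nef, so its coefficient of variation is 1/√(Nef).

Here N is about 10,000. A 4% hump would vary by 5% if every copy amplified, but by 50% if only one in a hundred did. Neighboring lengths fluctuate too, so summits can move or arise by chance. This explanation is unproven, and direct evidence of the variation is limited. Since DNA mass cannot reveal e, we must measure the scatter.

Reinjection reuses the same founders, so that measurement requires new reactions. Pilot about eight PCRs on a few samples to obtain the standard deviation s of position or height. A mean has standard error s/√n, so reaching a target error d takes n = (s/d)² reactions, starting from three to five for every mouse.

Normalize each trace by area, fit Gaussians to its envelope, and match them across reactions. Report each hump's mean position, height and area, their standard deviations, and how many reactions showed it.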